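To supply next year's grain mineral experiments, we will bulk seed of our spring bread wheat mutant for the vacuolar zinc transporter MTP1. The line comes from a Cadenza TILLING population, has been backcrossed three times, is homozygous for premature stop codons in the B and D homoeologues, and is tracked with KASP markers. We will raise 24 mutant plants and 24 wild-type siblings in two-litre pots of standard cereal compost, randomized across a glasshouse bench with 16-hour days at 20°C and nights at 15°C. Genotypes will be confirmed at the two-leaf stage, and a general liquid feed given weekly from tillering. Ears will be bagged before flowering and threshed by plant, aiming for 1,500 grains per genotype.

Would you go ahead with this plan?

The numbers look comfortable to me. Reaching 1,500 grains from 24 plants takes only about 63 grains each, which two decent ears should provide, and spring wheat in two-litre pots under these conditions normally produces several. Cadenza needs no vernalization, and even a substantial loss of fertility in the mutant would probably leave you with enough seed.

I did wonder whether impaired vacuolar zinc storage could make the plants sick. That risk would matter most under high zinc supply, though, and standard compost with a general feed is unlikely to impose it. The A homoeologue, presumably still functional, should offer further protection. It might also soften the grain phenotype next year, but that bears on interpreting those experiments and does not prevent you from multiplying this line.

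Background mutations are another possibility, since three backcrosses will not have removed them all. Wild-type siblings are the appropriate comparison, however, and threshing by plant preserves the option of tracing any odd family. Mistaken identity and stray pollen are well covered by the KASP check and by bagging a crop that largely selfs anyway. Bags can reduce seed set a little, but you have ample margin.

The subtler question is whether this generation's conditions could bias the next through seed size or mineral reserves. Both genotypes will share compost, feed and a randomized bench, so a consistent difference between the seed lots would most likely reflect their genetics. If next year's measurements are on newly grown grain, the zinc carried in the sown seed will also be a small part of what each plant accumulates. I see no need for controlled zinc nutrition at this stage.

Yes, I would go ahead with the plan as written.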